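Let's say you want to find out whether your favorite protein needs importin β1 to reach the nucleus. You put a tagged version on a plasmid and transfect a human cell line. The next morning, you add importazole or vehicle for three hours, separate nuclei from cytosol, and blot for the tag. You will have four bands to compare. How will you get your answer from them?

Notice that living, transiently transfected cells are supplying your protein, so its amount is free to change during treatment. Importazole can weaken the cytosolic band as well as the nuclear one. Perhaps plasmid expression suffers, or perhaps heavily transfected cells die. We don't know. If you wait for a cytosolic buildup, you may throw away a good experiment, and if you read only the nucleus, you may exaggerate the defect.

So give a non-nuclear protein the same tag and treatment. Blot whole lysates for both against a total-protein stain, because labs get different results and your control may not follow your protein. Count live cells, and try a gentler treatment if viability or totals plunge.

Now normalize nuclear bands to lamin A and cytosolic bands to GAPDH. For each compartment, divide drug by vehicle, then divide the nuclear answer by the cytosolic answer. Do three independent experiments. If your protein's total rises or parts company with the control's, normalize to its own total and confirm by microscopy. If the totals fall alike, call import impaired only when your ratio stays below one and the control lacks a comparable nuclear loss.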